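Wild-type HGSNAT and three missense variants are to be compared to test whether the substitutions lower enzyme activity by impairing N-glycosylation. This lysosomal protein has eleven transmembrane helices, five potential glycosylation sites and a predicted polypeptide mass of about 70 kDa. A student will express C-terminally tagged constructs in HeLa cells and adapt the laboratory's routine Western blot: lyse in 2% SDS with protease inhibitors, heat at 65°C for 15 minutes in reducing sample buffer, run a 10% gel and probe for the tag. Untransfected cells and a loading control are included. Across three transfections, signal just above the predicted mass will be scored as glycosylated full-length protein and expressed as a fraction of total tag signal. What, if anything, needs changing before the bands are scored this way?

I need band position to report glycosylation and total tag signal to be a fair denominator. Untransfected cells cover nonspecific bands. They cannot tell me whether the preparation itself creates a band from the tagged protein. Eleven hydrophobic helices can stick together as they unfold, and I have no grounds for calling SDS at 65°C safe merely because it falls short of boiling. Such proteins also often run fast, so the glycosylated monomer might lie below 70 kDa with an aggregate above it. A PNGase F shift would not separate them, because both could carry glycans.

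Argument gets me only as far as that suspicion. For the rest I rely on what limited experimental evidence there is for HGSNAT: direct SDS lysis and heating tend to drive much of it into a well-defined aggregate band, roughly a quarter higher in apparent mass than the monomer. That puts it just where the student would score glycosylated protein.

I would switch to extracting membranes overnight at 4°C in 1% dodecyl maltoside with protease inhibitors, followed by reducing SDS sample buffer overnight without heating. One gel comparing both preparations from the same wild-type cells should show whether the upper band is a product of handling. Only after identifying the monomer that way would I compare its PNGase F shift across the variants, digesting the gentle extracts at 37°C alongside enzyme-free incubations.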